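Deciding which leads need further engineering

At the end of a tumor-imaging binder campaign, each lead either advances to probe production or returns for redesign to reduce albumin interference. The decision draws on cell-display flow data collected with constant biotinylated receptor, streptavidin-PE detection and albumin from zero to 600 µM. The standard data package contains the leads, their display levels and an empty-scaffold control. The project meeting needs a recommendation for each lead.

Advancing every lead whose fluorescence holds steady could commit production to a partly blocked probe. High albumin can amplify receptor-dependent staining enough to disguise competition, and the empty scaffold gives no warning because it captures no receptor.

1. Before deciding, rerun the full series with an unrelated receptor binder that has no albumin affinity. Its curve shows how an unobstructed lead should behave.
2. Confirm that negatives stay flat and the display tag does not bind albumin, since either fault would confuse the comparison.
3. Divide each background-subtracted signal by display level, then by its own zero-albumin value, to get R. Calculate Q = R(lead)/R(reference) to cancel the shared amplification approximately.
4. Advance leads with Q near one. Investigate those reproducibly below one for redesign, because albumin probably competes with their target.
5. Settle close decisions with a second reference at similar occupancy. The amplification is sparsely documented, and Q rests on the untested assumption that it scales all binders equally.
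6. Give no affinity credit for extra brightness. That requires kinetics or receptor titrations with independently fitted plateaus.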